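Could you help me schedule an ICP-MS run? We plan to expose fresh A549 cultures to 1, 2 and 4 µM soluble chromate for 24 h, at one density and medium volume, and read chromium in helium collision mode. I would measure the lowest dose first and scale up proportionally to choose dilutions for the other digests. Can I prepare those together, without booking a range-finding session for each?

Carbon-based interference is the familiar worry with chromium, but your collision mode is the standard answer to that.

I looked harder at your use of one reading to forecast others. Such forecasts can fail when they reach across time, because an effect may ebb under continued treatment. Female fruit flies kept cold, for example, resume making yolk after weeks without ever being rewarmed. In A549 cells passaged in chromate, chromium can likewise end up at about a third of its one-day level.

For that to mislead you, the forecast would have to extend to a longer exposure. Yours changes only the dose, and at 24 h, uptake in these cells is roughly proportional to dose from 1 to 5 µM. Allow for about two and four times the lowest burden, adjust for the cells in each digest, and prepare the dilutions together.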